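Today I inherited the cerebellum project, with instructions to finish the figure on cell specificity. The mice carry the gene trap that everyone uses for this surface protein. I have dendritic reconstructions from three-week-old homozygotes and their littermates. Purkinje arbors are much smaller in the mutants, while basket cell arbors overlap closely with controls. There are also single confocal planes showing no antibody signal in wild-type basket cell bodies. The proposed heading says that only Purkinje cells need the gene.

That heading predicts normal basket cells when the protein is entirely absent. Have we ever tested that? The trap leaves the coding exons behind, and a little splicing around it might satisfy basket cells while Purkinje cells go short. Tight error bars would look the same either way.

I will first check whether anyone has validated this trap against a deletion for basket cells. If not, I need males with a floxed allele that breaks the coding sequence early, and Sox2-Cre females. I will backcross their deletion-bearing offspring about five times, dropping Cre, then intercross. Forty pups should usually yield six nulls and six wild types, assuming normal survival. Once a validated antibody confirms protein loss on a blot, I will trace both cell types beside trap animals of the same age and background, keeping heterozygotes apart. Leakiness is only my guess, so I will measure intact transcript and protein too.

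Those confocal planes could easily miss dendritic protein. I want full stacks from a tagged allele, including younger ages.

For now, my heading will say that we detected no basket cell defect with this allele.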